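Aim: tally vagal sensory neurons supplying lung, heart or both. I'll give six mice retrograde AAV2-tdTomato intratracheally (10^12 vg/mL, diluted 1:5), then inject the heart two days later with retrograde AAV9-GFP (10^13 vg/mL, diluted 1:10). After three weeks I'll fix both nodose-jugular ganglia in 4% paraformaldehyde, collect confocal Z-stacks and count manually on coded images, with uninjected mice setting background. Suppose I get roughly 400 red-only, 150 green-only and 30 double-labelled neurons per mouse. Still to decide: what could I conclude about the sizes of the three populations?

I'm tempted to read these counts as 69% lung-only, 26% heart-only and 5% shared, but that assumes labelling losses cancel. Each virus must reach a terminal, enter, travel to the nucleus and express, so both will miss neurons. Would they miss the same fraction? The capsids and reporters differ, the diluted titres differ fivefold (2 × 10^11 versus 10^12 vg/mL), and one virus spreads over airway epithelium while the other is deposited locally in the heart. A twofold to threefold efficiency difference could erase the apparent lung excess, and I find that entirely plausible. Uninjected mice establish background but tell me nothing about missed neurons.

Even equal efficiencies wouldn't rescue the shared fraction, because a dual-projecting neuron must be labelled twice. If only one virus succeeds, I misclassify it as supplying one organ. As an illustration, with independent labelling at 50% for each organ, my 30 doubles would represent 120 shared neurons, alongside 740 lung-only and 240 heart-only. With 50% for lung and 20% for heart, identical counts would represent 300 shared, 560 lung-only and 600 heart-only. The ranking itself changes.

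I also have to consider false doubles, since AAV9 escaping the heart can reach the lung through blood or the chest cavity. Leakage labelling just 7% of my 430 red neurons would explain all 30. Local injection makes that less likely, but I can't dismiss it without a control.

I can conclude that this protocol labels about 430 neurons from the airway and 180 from the heart, including 30 candidate dual-projecting cells. Those are lower bounds if labelling is organ-specific, and they don't establish absolute or relative population sizes. To estimate those, I'd swap the viruses between organs, co-deliver each with an independent tracer such as cholera toxin B to gauge missed neurons, and check leakage with intravenous and pleural dosing controls.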